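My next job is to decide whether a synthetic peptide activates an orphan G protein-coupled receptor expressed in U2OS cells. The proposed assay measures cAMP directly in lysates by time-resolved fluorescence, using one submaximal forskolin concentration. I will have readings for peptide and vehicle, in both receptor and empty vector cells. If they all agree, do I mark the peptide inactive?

I should first titrate receptor at zero, submaximal and high forskolin, comparing peptide with vehicle, with and without pertussis toxin S1 to uncouple Gi/o. My reason is the receptor ADGRA3's C-terminal fragment, whose Gs stimulation and Gi/o inhibition nearly cancel in HEK293T reporter assays at 5 µM forskolin. Such cancellation isn't established for ligand responses or direct cAMP measurements, but here it would make me discard an active peptide. If the direction flips or S1 reveals a rise, I'll keep the peptide and confirm masking in Gs knockout versus parental cells.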